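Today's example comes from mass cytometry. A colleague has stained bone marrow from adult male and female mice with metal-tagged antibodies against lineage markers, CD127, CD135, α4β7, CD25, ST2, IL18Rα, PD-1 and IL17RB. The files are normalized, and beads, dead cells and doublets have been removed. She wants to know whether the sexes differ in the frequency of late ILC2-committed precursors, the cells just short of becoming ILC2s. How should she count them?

Most of you would begin by drawing an α4β7⁺ progenitor gate, and you would lose much of her population. That integrin is high on uncommitted progenitors, but it falls as IL17RB appears and stays low in late precursors. Detecting it with metals changes none of this. You might next try removing IL18Rα⁺ cells as too immature. However, IL18Rα persists through commitment and disappears only after ST2 comes on.

So take the lineage-negative, CD127⁺ CD135⁻ events at every level of α4β7. Select those that are ST2⁻ IL18Rα⁺, and within them count the PD-1⁻ IL17RB⁺ cells. Set the boundaries with metal-minus-one controls, and divide by each mouse's live single cells. Leave CD25 ungated, since some ILC2s lack it and would pass for precursors.

Now overlay α4β7. It should be low on your targets and high on their PD-1⁺ IL17RB⁻ neighbors, the uncommitted progenitors.

Remember that the evidence for this stage order is limited. Because this instrument destroys cells, testing their commitment will take a parallel fluorescence sort and clonal cultures.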